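Can enriching a protein weaken its signal? Consider versican from diseased aorta. Charge-based purification selects it by its sugar chains, so cleaved ends that lack them leave the column early, and that end of the protein reads lower than in the starting extract. Damage has removed the very property on which collection depends. Keep that in mind as we turn to your plan.

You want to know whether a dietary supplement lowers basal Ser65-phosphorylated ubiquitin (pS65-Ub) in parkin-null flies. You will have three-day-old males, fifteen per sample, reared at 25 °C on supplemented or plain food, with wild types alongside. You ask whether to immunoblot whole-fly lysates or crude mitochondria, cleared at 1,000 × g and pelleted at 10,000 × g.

Your second option collects organelles by how they normally sediment, while you are measuring a mark of abnormality. Such methods tend to miss the most altered material. Your counterparts of the cleaved ends are the swollen, disrupted muscle mitochondria that carry pS65-Ub, which probably sink with the debris or break into pieces too small to pellet. Crude fractions show little of the mutant's accumulation, so an effective supplement could seem to do nothing.

Please use whole flies, and dissolve their membranes before discarding anything. Bead-beat each sample in 180 µL of cold RIPA buffer with protease and phosphatase inhibitors, and leave it on ice for ten minutes. Clear twice at 21,000 × g, load 30 µg, and compare the diets after normalising to total protein.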